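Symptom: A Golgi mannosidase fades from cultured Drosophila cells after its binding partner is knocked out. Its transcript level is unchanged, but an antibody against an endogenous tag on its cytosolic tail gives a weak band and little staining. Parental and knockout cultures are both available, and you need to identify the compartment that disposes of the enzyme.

Possible cause: The enzyme escapes to lysosomes, where digestion erases its staining.

Remedy: Blot lysosomes isolated without bafilomycin A1. Prolonged exposure to that drug can rescue an enzyme in the Golgi itself, apparently by blocking exit, and so conceal its normal destination.

1. Feed both genotypes dextran-coated magnetite for 24 hours and chase for 24 hours. Confirm that these timings suit your fly cells.
2. Give half the cultures E64d, leupeptin and pepstatin A for the final 24 hours. Leave the rest untreated.
3. Homogenize without detergent and capture lysosomes from the postnuclear supernatant on a magnetic column. Check for Golgi and endoplasmic reticulum contamination.
4. Probe for the tail tag, keeping the bottom of the blot and exposing it long enough to see stubs. Normalize to a lysosomal membrane marker.

Extra enzyme accompanied by fragments in knockout lysosomes supports delivery. If the untreated signal is weak, the inhibitor lanes matter most, because digestion can push levels below those of parental cells. Inhibitors do not reveal cargo in every line, so a negative result leaves the question open.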